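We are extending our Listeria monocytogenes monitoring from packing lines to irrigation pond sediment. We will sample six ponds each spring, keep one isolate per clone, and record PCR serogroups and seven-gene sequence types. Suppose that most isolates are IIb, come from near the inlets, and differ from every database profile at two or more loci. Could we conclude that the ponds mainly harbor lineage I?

That conclusion would carry an identification rule into a population where nobody has shown it to be exclusive. Other groups may share the identifying trait there and be absorbed into the expected one. In the mouse abdominal cavity, for instance, counting every cell bearing CD115 as a macrophage sweeps in apparent dendritic cells too.

If your IIb group is similarly mixed, you would exaggerate the ponds' role as a lineage I reservoir. Some lineage III strains do carry the IIb marker, ORF2819, and that lineage can be common in fruit packinghouses. For sediment this is only a suspicion, but such unfamiliar profiles justify checking.

Concatenate and align the seven sequences, then make a neighbor-joining tree that includes references from lineages I through IV. Give each isolate the lineage with which it clearly groups, and sequence its genome if support is poor or loci disagree. Until then, report "PCR serogroup IIb, novel sequence type, lineage unconfirmed (I or III possible)."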